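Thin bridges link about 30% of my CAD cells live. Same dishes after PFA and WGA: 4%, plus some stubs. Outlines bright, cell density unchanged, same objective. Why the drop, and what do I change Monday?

Your bridges are most likely breaking during fixation and washing. Tunneling nanotubes hang above the dish and survive PFA alone poorly. The stubs fit breakage, while bright outlines and unchanged density argue against weak staining or cell loss.

On Monday:

1. Count bridges live, then fix straight away with solutions at 37°C.
2. Use 2% PFA, 0.05% glutaraldehyde and 0.2 M HEPES in PBS for 15 to 20 minutes, followed by 4% PFA and 0.2 M HEPES for another 15 to 20. Glutaraldehyde stabilizes thin tubes much better.
3. Pipette slowly at the wall and always leave the cells covered, since a passing meniscus snaps tubes. Avoid vacuum aspiration and rocking.
4. Quench with 50 mM ammonium chloride for 10 minutes, stain with WGA as before, and image in PBS that day without mounting.
5. Take z-stacks at about 0.3 µm steps, scoring bridges above the substrate by the same criteria live and fixed.

Run one PFA-only dish with equally gentle handling, and recount marked fields after fixation and after staining. An early drop points to the fixative, and a later one to the washes. If losses remain large, quantify live with a brief WGA label and keep fixed dishes for marker staining.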